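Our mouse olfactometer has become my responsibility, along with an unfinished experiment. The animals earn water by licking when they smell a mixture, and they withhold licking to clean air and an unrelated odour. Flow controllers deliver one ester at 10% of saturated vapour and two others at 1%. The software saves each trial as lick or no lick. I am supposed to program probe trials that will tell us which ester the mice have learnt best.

The easy program would open one channel at a time at its usual flow. But a mouse may lick to any strong odour it faintly associates with water, and the software would record the same yes as for a firm memory. Setting all channels to 1% could leave that ceiling intact. The essential addition is a probe of every ester at 0.1%, ten times below the weakest training level.

First, I will set up 0.1%, 1% and 10% for each ester, keeping total airflow constant. Separate mice must learn and discriminate all three at 0.1%, so that I can tell weak learning from weak detection.

Next comes a pilot. I am borrowing the tenfold margin from limited honeybee evidence, and vapour fractions are not liquid dilutions. If every probe draws as much licking as the mixture, I will keep diluting. If licking disappears altogether, I will try a level in between.

I will train the main groups to stable performance, using the pilot to set their size. Each ester will dominate for one group, and another group will get equal fractions. That will show whether any advantage travels with concentration.

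Probes will be unrewarded and run from faintest to strongest, with ester order randomised at each step. Small rewards on intervening mixture trials should limit extinction without satisfying thirst. I will retain mice that keep responding to the mixture and list those dropped. Because this order adds training as concentration rises, I will assign separate groups to the levels if we need to untangle the two.

With one binary score per mouse per stimulus, I can use Cochran's Q and then nine McNemar tests against the mixture at 0.05/9. I will show proportions as well, since a nonsignificant gap may still be real. An ester that alone sustains licking at the faintest level is my best learnt candidate, for this mixture only.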